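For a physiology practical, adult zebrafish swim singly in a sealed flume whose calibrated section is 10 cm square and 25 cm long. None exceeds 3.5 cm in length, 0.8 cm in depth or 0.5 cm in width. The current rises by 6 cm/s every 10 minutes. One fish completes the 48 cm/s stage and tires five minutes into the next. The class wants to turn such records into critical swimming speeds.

Each record brackets a fish's limit. It sustained speed U for a whole interval Δt, then managed U + ΔU for only a time t. Crediting that last increment in proportion to the time endured gives

Ucrit = U + ΔU × t/Δt.

This reflects the animal's ability provided that the chamber does not hinder it. A body filling a fraction b of the section leaves 1 − b for the water, so mean flow alongside rises by the factor 1/(1 − b). As b nears 10%, uneven acceleration and a restrained tail stroke probably combine, and performance can fall by around a fifth, mostly beyond the reach of the standard correction. That is the reason to aim near 2%, with at least four body lengths between screens.

For these zebrafish, cross-sectional area is at most π × 0.8 × 0.5/4 = 0.31 cm². In a 100 cm² section, b is about 0.003, so mean flow accelerates by just 0.3%. The section is also seven body lengths long.

Confinement is therefore no concern, and the calibrated speeds go straight into the formula. The example fish scores 48 + 6 × 5/10 = 51 cm/s.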